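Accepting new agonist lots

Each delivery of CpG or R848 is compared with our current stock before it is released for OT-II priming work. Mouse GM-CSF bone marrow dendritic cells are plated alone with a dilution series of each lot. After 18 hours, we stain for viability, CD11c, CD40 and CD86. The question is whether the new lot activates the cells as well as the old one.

Compare the dose-response curves directly. Nitric oxide and prostaglandin E2 confound these agonists' rankings when the readout is T cell proliferation in co-culture, which calls for blocking both pathways. This plate contains no T cells to suppress, so inhibitor arms are unnecessary.

1. Run both lots on one plate with one cell preparation, because responsiveness varies between marrow cultures.
2. Include matched vehicle wells, because handling alone can mature dendritic cells.
3. Harvest all wells identically and gate on live CD11c-positive singlets, since dead cells bind antibodies nonspecifically.
4. Plot median CD40 and CD86 fluorescence against concentration. Fit the whole curve, because a saturating dose can conceal a weak lot.
5. If slopes and plateaus agree, calculate relative potency as the old lot's half-maximal concentration divided by the new lot's. A value below one means that the new lot is weaker.
6. Accept the lot if potency and viability fall within the usual variation of the current stock. Record this as dendritic cell activation, since the test does not measure T cell expansion.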